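Yeast growth tests ask whether an enzyme's toxicity requires catalysis. Yet a potent enzyme can inhibit growth with its gene switched off, and its disabled mutant can do so when abundant. The switch probably leaks, and the mutant probably retains activity.

Likewise, mouse cells whose damage regulator p53 is inhibited by large T protein still induce its targets after severe damage, probably because strong signalling activates enough p53. In both cases, suppression leaves a remainder that can be magnified.

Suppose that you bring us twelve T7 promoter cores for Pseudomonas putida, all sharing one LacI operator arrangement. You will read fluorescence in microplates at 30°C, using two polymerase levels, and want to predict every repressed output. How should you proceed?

Here too an inhibitor faces widely varying pressure, and whatever escapes can grow with that pressure. LacI corresponds to large T, and polymerase drive to damage signalling. Assuming a common background would probably flatter your strongest cores.

In E. coli, these promoters keep a leak that additional repressor cannot remove. It equals δx, where x is polymerase level divided by the core's activation constant and δ is operator-specific. In your host, this needs checking.

Measure background without polymerase, then titrate polymerase to fit a competitive-binding model, leaving its activation exponent free. Add δx, obtaining δ from the plateau of a LacI titration. Get each core's constant from unrepressed output at subsaturating polymerase. Before transferring parameters, test a very different core and both polymerase levels: floor minus background against x should follow one line through the origin.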